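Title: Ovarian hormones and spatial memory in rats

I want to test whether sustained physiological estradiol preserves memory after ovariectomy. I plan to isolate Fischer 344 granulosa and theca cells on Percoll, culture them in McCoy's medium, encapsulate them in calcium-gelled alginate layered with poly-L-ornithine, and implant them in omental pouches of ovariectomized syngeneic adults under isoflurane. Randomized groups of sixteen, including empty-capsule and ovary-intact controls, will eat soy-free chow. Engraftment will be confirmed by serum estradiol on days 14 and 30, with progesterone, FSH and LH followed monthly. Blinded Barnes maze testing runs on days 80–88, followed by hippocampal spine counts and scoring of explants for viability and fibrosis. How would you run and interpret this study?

Several possible confounders are already covered. Syngeneic cells make rejection unlikely, empty capsules control for surgery and material, and soy-free chow limits dietary estrogens. The Barnes maze also avoids swimming, which reduces concern that weight gain after ovariectomy will distort performance.

The duration of exposure is less secure. Estradiol is last measured fifty days before testing begins. Calcium alginate can weaken through ion exchange, and exposed poly-L-ornithine can encourage fibrosis, so early engraftment does not guarantee late secretion. Monthly gonadotropins and explant scoring would probably reveal outright failure. However, viable cells can lose aromatase activity, while progesterone and inhibin also contribute to pituitary feedback. These measures therefore cannot establish that estradiol remained physiological, and a null memory result could be ambiguous.

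Attribution is a separate difficulty. Granulosa and theca cells release progesterone, androgens and peptide hormones as well as estradiol. Progesterone and androgens can themselves influence hippocampal spines and memory. Empty capsules lack all of these products and intact ovaries supply all of them, so neither comparison isolates estradiol. Correlating hormone levels with performance would help little, because the hormones will tend to rise and fall together with graft health. Even a clear benefit could thus be credited to the wrong hormone.

The study should run with two changes. First, add an ovariectomized group given empty capsules and a physiological estradiol-only implant. Second, extend estradiol measurements to about day 60 and the end of maze testing. Preserved memory in the added group, with verified exposure, would support estradiol being sufficient, whereas benefit from the grafts should be read as an effect of combined ovarian secretions. The risk of misattribution follows almost certainly from the design, while late estradiol decline is plausible but much less certain.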